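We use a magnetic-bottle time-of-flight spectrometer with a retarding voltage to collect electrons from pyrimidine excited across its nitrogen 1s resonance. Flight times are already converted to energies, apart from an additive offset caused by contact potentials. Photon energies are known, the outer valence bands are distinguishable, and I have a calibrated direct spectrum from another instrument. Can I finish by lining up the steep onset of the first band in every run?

The onset you want to align is made of vibrational intensity, which resonant excitation redistributes. This happens inside the molecule, so it affects a magnetic bottle just as it does a hemispherical analyser. If the origin fades, the apparent onset slips to higher binding energy, and aligning it pushes your kinetic energies too high, possibly by tenths of an eV.

Look for the most stable envelope, however blunt it is. Broaden the direct spectrum to your bottle's resolution and compare every isolated one-hole band with its resonant version in every run, adjusting only height and position. Keep the one that deforms least while retaining a measurable peak.

That peak's binding energy in the broadened direct spectrum is BE_ref, and its apparent kinetic energy on resonance is KE_ref. Add Δ = (hν − BE_ref) − KE_ref to the converted energy axis.

Plot Δ against photon energy at constant retardation. Any resemblance to the absorption profile casts doubt on the reference. Should no band hold its shape, obtain the offset from off-resonance runs at identical voltages.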